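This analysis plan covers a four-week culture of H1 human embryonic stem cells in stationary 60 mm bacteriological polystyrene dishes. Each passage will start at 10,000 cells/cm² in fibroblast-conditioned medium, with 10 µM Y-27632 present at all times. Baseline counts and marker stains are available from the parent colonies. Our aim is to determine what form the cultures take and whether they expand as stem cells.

We will measure growth in the attached population, since sampling only for floating spheres would miss it. Continuous ROCK inhibition weakens myosin II-dependent junctions, and this pairing of medium and plastic supports self-renewal as mostly separate, adherent cells. Both will stay fixed, because mTeSR would prevent attachment and Matrigel would preserve colonies.

We will photograph the dish floor on days 2–3, then trypsinize, count and reseed every 3–4 days. As only one laboratory's evidence supports this, we will verify Oct3/4, Nanog, three-germ-layer potential and colony re-formation on Matrigel without inhibitor.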